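Dear colleague,

Living cells respond to the chores we perform before an experiment, and we readily mistake the outcome for their nature. Candida yeast mutants unable to make trehalose die while being diluted in ordinary buffered saline, probably from osmotic shock. Colony counts then make them seem less viable than they are, and repeating the assay simply repeats the loss. A harmless routine can become harmful in a mutant.

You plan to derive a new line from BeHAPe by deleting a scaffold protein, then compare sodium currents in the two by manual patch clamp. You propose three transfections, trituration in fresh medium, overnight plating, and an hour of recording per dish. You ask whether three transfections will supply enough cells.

Your dispersal occupies the place of that dilution, though the mechanism needn't be the same. BeHAPe cells bleb after fresh medium or shear and become difficult to seal. I suspect your derivative will inherit this. Extra transfections would repeat the losses, and you might attribute them to the missing scaffold.

Settle the preparation before the numbers. Collect and filter conditioned medium from cultures a week past confluence. Lift both lines with Versene the day before recording, keep them in that medium, and disperse through a 10 µm mesh, hardly pipetting. Allow about 30 minutes per dish in the bath. Since the benefit is untested in your derivative, pilot this against your routine, scoring blebs and seals, and set the number of transfections from that yield.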